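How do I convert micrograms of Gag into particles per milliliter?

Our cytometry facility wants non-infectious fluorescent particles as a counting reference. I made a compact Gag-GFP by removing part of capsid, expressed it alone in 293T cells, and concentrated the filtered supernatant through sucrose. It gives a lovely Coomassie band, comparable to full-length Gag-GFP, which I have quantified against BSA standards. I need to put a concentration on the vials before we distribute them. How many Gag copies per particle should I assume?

No copy number is valid until you know that this construct makes particles. Gag with a capsid deletion can yield a convincing Coomassie band while building no recognizable shells. The suspected source is shed membrane loaded with aggregated Gag, which could also fluoresce and register on your cytometer. There is little evidence on how common this is, so check your own construct by electron microscopy before labeling anything.

Start fresh, independent transfections of compact Gag-GFP, full-length Gag-GFP and empty vector under your production conditions. Add untagged full-length Gag, since GFP can itself alter morphology.

At about 48 hours, collect medium, lyse some cells and fix the rest. Quantify pellets and lysates on the same western, then compute 100 × (compact pellet/lysate) / (full-length Gag-GFP pellet/lysate). Even a value of 100 means only that pelletable Gag is released normally.

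Next comes the deciding step. Have the fixed cells thin-sectioned, and look along their surfaces, inside them and between them. Untagged Gag should give dark, round shells roughly 100 nm across.

If the compact version shows round buds and detached particles, you can proceed. If its band comes with nothing but wide, dark membrane patches, suspect an assembly defect and image the pellet for particles the sections missed. Neither protease resistance nor dependence on myristoylation can substitute, as Gag-bearing vesicles could have both. Should a repeat give little band despite good expression, tethered particles point to scission, internal particles to targeting, and no structures to an early assembly problem.

If you see only abnormal material, switch to a construct with verified shells. For that construct, particles/mL is approximately (Gag in g/mL ÷ fusion molar mass in g/mol) × 6.022 × 10²³ ÷ copies per particle. A few thousand copies is a rough starting assumption, so a counting reference will also need an independent count.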